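Dear student,

A hasty reader would label a cancer line resistant if six days with an inhibitor of the enzyme MTAP left it growing while a known sensitive line faltered. Yet some such lines prove highly sensitive by day twelve, possibly after compensating temporarily. Any test paced by its quickest responder can misclassify the slow ones. Now consider your plan.

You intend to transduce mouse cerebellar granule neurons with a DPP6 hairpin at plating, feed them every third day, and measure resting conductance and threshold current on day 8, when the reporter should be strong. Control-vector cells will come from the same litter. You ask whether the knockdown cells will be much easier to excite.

You have let an early signal decide when a later one is due, and that makes delay resemble failure. Your reporter is the fast cancer line, and the electrical change is the slow one. I expect an understated difference, perhaps enough to make you abandon a sound hairpin.

The evidence is only qualitative, but these neurons keep changing electrically through days 8–10, and DPP6 knockdown affects conductance much more after about two weeks. Littermate controls cannot reveal what hasn't developed. Please keep the cultures healthy until days 14–18, confirm repetitive firing and steady resting potential and input resistance in controls, and interleave your recordings then.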